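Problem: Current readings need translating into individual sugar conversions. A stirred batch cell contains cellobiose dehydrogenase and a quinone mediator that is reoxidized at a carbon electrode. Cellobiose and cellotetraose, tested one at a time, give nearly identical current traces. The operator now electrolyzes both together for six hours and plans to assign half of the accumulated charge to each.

Analyze the liquid before dividing the charge. Current sums both reactions, and matching solo traces cannot exclude the longer sugar winning when they compete.

Withdraw and quench aliquots at several partial conversions under the working potential and mediator concentration. Measure both sugars and both acids by calibrated chromatography, checking that each pair's total is conserved. Assign two electrons per acid molecule formed, and express preference as ln(1 − fA)/ln(1 − fB), with f the fraction oxidized. Support for a longer-chain advantage is limited, so let these aliquots decide for your cell.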